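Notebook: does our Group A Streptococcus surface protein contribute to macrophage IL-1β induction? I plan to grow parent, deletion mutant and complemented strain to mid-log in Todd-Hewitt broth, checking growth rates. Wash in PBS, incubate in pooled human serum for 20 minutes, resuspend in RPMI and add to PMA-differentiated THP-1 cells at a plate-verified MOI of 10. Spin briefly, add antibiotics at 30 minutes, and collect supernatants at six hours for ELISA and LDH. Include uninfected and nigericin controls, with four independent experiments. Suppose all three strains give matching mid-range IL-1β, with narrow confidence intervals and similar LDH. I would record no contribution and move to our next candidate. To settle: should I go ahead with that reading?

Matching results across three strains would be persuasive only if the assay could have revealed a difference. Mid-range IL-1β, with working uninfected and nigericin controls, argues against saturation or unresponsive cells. Similar LDH makes unequal cell death unlikely, and plating verifies the number of bacteria added. Could the deletion nevertheless change two things that cancel? A surface protein may affect both how strongly a bacterium stimulates a macrophage and how readily it is engulfed, particularly after human serum has deposited antibody and complement on it.

If the opsonised mutant enters in greater numbers, and release depends on ingested bacteria, the extra load could conceal weaker induction by each one. All three strains would match reproducibly, since complementation restores both properties together. No planned measurement separates this from a true null. Nor would greater uptake alone prove masking, because IL-1β need not follow intracellular load.

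The candidate should therefore stay open pending two additions. First, measure uptake and IL-1β for each strain with and without serum, lysing parallel wells for colony counts after about an hour of antibiotic treatment confirmed to kill extracellular bacteria. Second, if uptake differs, vary the inocula to compare release at matched intracellular loads. A mutant deficit at matched loads would indicate a hidden contribution, whereas equal release would support recording no detectable contribution in this model.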